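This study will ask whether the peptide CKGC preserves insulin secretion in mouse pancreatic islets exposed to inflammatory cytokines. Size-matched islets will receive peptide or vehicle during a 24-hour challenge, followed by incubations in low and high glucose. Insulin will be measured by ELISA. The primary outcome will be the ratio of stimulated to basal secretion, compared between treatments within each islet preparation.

We will specify N-acetylated, C-amidated CKGC and verify its certificate, because sequence-only orders usually supply uncapped peptide, which reportedly harms cells severely. Capped, DTT-pretreated CKGC protects a T-cell line from Fas-triggered death, but benefit in islets remains to be tested.

Any uncapped lot will first be applied to unstressed islets at 10–600 μM, with ATP and dead-cell staining compared against pH- and DTT-matched vehicle. Lots giving less than about 90% of vehicle viability at the planned dose will be replaced by fresh capped peptide, screened identically.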